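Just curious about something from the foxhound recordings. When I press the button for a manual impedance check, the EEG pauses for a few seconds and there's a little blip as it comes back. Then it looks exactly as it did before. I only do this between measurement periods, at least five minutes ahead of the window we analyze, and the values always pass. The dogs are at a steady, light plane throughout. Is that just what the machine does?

Yes, that's normal. The monitor passes a tiny test current through the electrodes to measure impedance, and it pauses the EEG because that signal would swamp the recording. The blip is the amplifier and filters settling as recording resumes.

It's over within seconds, and even the monitor's smoothed values usually catch up within a minute or so, which leaves your five minute gap with plenty to spare. With passing impedances and a trace that comes back unchanged, you can carry on exactly as you are.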